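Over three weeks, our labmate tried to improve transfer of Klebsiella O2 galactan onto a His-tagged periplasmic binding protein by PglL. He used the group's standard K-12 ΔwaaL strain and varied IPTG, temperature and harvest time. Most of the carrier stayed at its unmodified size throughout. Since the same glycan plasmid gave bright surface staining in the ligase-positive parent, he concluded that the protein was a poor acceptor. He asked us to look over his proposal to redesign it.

Blaming the acceptor is premature, because he never varied the host. Surface staining establishes that galactan is synthesised, without showing that it is transferred efficiently. His strain also still contains most of its own O-antigen cluster. Although those genes produce no O-antigen, they can severely restrict this enzyme and glycan pairing.

He should put a number on the problem with an unsaturated anti-His blot, subtracting background and dividing the full ladder by all carrier signal. The ladder should bind O2 serum and require PglL.

If the value is low, his next construct should be a host lacking wbbH through wbbL, made by recombineering and marker removal, with wecA intact. When these genes are the obstacle, a minor ladder can become the dominant product. He should induce old and new strains identically with the same plasmids, and assay purified conjugate sugar per litre alongside the blot.

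Success with his carrier is uncertain, as some systems work well without the deletion. If nothing improves, glycan supply and expression balance deserve attention next.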